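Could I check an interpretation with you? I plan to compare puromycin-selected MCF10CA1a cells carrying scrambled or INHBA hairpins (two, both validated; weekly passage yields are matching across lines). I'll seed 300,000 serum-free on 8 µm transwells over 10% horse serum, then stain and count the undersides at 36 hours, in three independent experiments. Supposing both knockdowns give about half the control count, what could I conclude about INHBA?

My first thought is that 36 hours is long enough for these cells to divide, so a lower underside count could mean fewer cells overall. To explain a halving, though, the knockdowns would have to lose a whole doubling relative to control in a day and a half. Sustained over a week, that would produce roughly a 25-fold gap in yield, and your yields match. Even allowing for cultures levelling off at confluence, a defect that large would be hard to miss. The cells also start in serum-free medium, which should limit division.

Could the knockdowns instead survive or attach poorly only when serum is withdrawn? Routine passage wouldn't test that directly. But I would need about half the cells to be lost, with serum diffusing up through the membrane and no sign of a fitness problem in ordinary culture. That seems unlikely, and a look at the upper surface before swabbing would reveal it.

I also wonder about off-target effects, but two validated hairpins would have to produce the same unrelated phenotype to a similar degree, against a scrambled control that went through the same selection. That is a much poorer explanation than their shared target.

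So I would conclude that INHBA promotes the migration of MCF10CA1a cells in this assay, with knockdown reducing serum-stimulated passage through the membrane by about half, and that slower proliferation is not a credible explanation. I would describe it as transwell migration, since invasion through matrix and directional sensing specifically weren't tested.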